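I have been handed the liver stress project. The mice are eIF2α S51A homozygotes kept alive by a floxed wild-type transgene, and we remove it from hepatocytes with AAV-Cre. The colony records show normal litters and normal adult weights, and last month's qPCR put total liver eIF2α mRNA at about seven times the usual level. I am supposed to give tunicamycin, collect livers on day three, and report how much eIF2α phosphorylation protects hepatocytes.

My first thought is to compare homozygotes with and without Cre and call the latter wild type. But their health only shows that the transgene covers development and quiet cage life. They still make S51A protein, which can compete with the rescuing protein, and acute ER stress demands much more of the pathway. My controls could die too, just later, and I would understate the protection.

So I need Cre-negative heterozygous littermates carrying the transgene as controls, because they have an endogenous wild-type allele. I will analyze the rescued homozygotes separately as possible partial mutants.

The qPCR cannot reassure me, since extra mRNA may yield little protein. I will blot total liver eIF2α, take the fold change R over mice without the transgene, and estimate the wild-type share as (R − 1)/R. An R of 1.5 would mean a third, against a heterozygote's nominal half. That assumes unchanged mutant protein, and no safe threshold is known.

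I will therefore pilot both genotypes, with and without Cre, through day three with frequent checks and humane endpoints, comparing phosphorylation, CHOP, ALT and survival. Collection must precede deterioration, probably at 24 hours or earlier.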